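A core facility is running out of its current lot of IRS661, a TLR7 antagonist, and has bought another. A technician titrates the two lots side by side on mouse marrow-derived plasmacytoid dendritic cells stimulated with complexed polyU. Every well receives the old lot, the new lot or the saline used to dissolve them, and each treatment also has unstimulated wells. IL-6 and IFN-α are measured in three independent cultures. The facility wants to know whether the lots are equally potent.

**Question 1. When can the reference wells distort an IRS661 experiment?**

They can do so when they contain the traditional 15-nucleotide control. It can trigger IL-6 and IFN-α on its own and boost polyU-induced IL-6, even when polyU-induced IFN-α looks normal. Inhibition then appears too large. The remedy is an equimolar scramble verified on all readouts, with and without agonist.

**Question 2. Does that concern affect this comparison?**

No, it does not. The reference wells contain saline, and the 15-mer is nowhere on the plate. The facility is comparing two lots of one molecule and making no claim about sequence specificity, so a scramble would not help answer its question.

**Question 3. How should the technician proceed?**

The technician should run the usual potency analysis. After subtracting the unstimulated saline baseline, inhibition at each dose is 1 − (lot response / saline response). Fitted curves give an IC50 for each lot, cytokine and culture. The new lot passes if the IC50 ratio and its confidence interval fall within the facility's preset limits.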